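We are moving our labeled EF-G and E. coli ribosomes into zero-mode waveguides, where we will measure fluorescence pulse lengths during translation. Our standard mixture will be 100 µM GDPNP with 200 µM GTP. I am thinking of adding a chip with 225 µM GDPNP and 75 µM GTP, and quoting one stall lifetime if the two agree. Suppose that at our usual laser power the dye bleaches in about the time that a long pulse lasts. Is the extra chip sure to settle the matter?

A pulse begins when labeled EF-G binds in the waveguide and ends when either the factor leaves or its dye bleaches. For a stall, the observed rate is the sum of those two rates:

1/τ_observed = 1/τ_stall + 1/τ_bleach.

So no, at your usual power the extra chip is not sure to settle it. Bleaching can squeeze quite different stall lifetimes toward the same observed value.

You do need that chip. Raising the GDPNP:GTP ratio can make EF-G stalls several times longer, probably because escape involves replacing bound analog with GTP. With only your standard mixture, you could report as intrinsic a number that holds only there. Here is how to make the comparison informative.

1. Measure the bleaching lifetime in the waveguides, using stably tethered dye-labeled molecules in your imaging buffer.
2. First try dimming until that lifetime is about ten times the longest expected dwell. Check that you can still detect the brief, normal pulses.
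3. Run both mixtures and a 300 µM GTP-only control at that same illumination. Collect plenty of stalls in each mixture, and treat truncated pulses as censored.
4. If you have a stepping signal, time release from the step and analyze visits without a step separately. Inspect long pulses for gaps, which could mean protein replacement.
5. Fit two exponentials to each condition by maximum likelihood, with the slow lifetime and slow fraction free.
6. Fix the normal-release components from the control, then compare shared and separate stall lifetimes for the two mixtures.

If separate lifetimes are needed, report each with its GDPNP and GTP concentrations, and record long enough to capture the longest pulses. If the values agree but remain near the bleaching lifetime, leave the question open. Quote one lifetime for the tested range only if it fits both chips well and is far shorter than the bleaching lifetime.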